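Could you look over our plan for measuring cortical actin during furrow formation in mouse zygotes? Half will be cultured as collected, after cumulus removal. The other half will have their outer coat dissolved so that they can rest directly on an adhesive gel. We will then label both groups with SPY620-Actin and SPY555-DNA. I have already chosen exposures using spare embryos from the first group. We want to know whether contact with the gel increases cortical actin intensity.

Change the control group first. Removing the zona pellucida with acid Tyrode's is reported to make mouse zygotes label much more strongly with these probes, despite their small size. Your gel group could therefore look richer in actin through preparation alone, and your chosen exposures could saturate it. Compare zona-free embryos on the adhesive gel with zona-free embryos on a nonadhesive version.

1. Treat both groups alike. Place a few embryos at a time in acid Tyrode's, keep them in view, and lift them out as soon as the coat disappears.
2. Pass them straight through several drops of KSOM. Go gently, because they now stick and damage easily.
3. Give them 1.5 hours in 500 µL KSOM containing 1:1,000 SPY555-DNA and 1:2,000 SPY620-Actin, at 37°C with humidified 5% CO₂ and no oil. Treat these as working values.
4. Rinse into medium with 1:1,500 of each probe, place them on their gels in that medium, and only then overlay with mineral oil.
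5. Redo the exposure pilot on embryos prepared this way. Use the least light that shows the furrow clearly, and leave room for condensed chromosomes in the DNA channel.
6. Check the labeling gain yourself, since it comes from a single laboratory and has not been quantified. Stain intact and stripped siblings in parallel and image them on the same surface at identical, unsaturated settings. For each channel, gain = (stripped intensity − background)/(intact intensity − background).
7. Track mitotic timing and cleavage in unstained intact and unstained stripped embryos. A difference between those points to the removal procedure, while a further delay in imaged embryos on the same surface points to dye or light.

If you keep an intact experimental group, set any shared exposure on the brighter preparation and confirm that the dimmer one is usable, or use separate settings. Either way, do not attribute their brightness difference to adhesion.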